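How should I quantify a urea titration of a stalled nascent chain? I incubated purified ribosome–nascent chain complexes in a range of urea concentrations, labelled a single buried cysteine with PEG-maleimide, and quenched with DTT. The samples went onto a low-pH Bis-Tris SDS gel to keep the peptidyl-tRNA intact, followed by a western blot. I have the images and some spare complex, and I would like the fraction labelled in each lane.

Most people would draw one box around the urea-free band and copy it across, trusting SDS to level the lanes. That can lose signal, because peptidyl-tRNA can run faster after incubation at intermediate urea concentrations, even in SDS. The dip is easily mistaken for proteolysis, chain release or unfolding.

Assign your bands first. Repeat the series without PEG-maleimide to see where peptidyl-tRNA runs at each concentration. After incubation, digest part of each sample with RNase A and load it alongside. If the undigested bands dip while the digested ones form a level row at the free-chain position, the shift depends on the attached tRNA. If the digests are uneven too, look for incomplete digestion, proteolysis or gel distortion.

Now place the boxes lane by lane and calculate labelled/(labelled + unlabelled) within the blot's linear range. The shift does no harm as long as the species stay resolved.

The evidence comes from one protein system and the mechanism is unknown, so let your controls show how far your band moves and at which concentrations.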